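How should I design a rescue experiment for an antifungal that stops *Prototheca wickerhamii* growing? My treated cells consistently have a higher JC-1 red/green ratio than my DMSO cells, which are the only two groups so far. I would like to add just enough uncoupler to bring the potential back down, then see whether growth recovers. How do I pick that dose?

**Best answer:** Hold off on choosing a dose, because you have not shown that the potential went up. The uncoupler CCCP can itself increase the JC-1 ratio in this species. Your cells could already be depolarized, and consistent replicates would not reveal the mistake. This behavior is known from only one strain and protocol, so test yours.

Stain DMSO, antifungal and several CCCP concentrations side by side, keeping dye-free aliquots for background. Subtract background, calculate red/green, and divide by the matching DMSO ratio. Look at both channels individually too.

Read CCCP first. A value clearly below 1 provisionally supports your interpretation. A value near or above 1 means JC-1 cannot give you a direction or a target for your titration. It would not prove that the antifungal depolarizes, either, since staining might reflect dye uptake or efflux.

Design the rescue only if a second potential-sensitive probe passes its own uncoupler check and confirms an increase. Until then, you have a raised ratio that may reflect mitochondrial perturbation of unknown direction.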